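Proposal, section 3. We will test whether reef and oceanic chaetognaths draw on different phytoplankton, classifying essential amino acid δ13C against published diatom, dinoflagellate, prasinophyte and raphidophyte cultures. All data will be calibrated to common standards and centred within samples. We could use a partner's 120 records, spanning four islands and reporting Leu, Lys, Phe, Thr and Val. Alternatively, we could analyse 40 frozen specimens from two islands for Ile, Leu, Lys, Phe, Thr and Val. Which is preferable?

Review. Offsets between laboratories are the obvious concern, but common standards and centring already address them.

I am more interested in the fact that the first option shortens the list of predictors. A reference set's reputation for separating its classes is earned with particular predictors, and one boundary may rest almost wholly on one of them. Extra unknowns cannot restore that boundary, because every one of them lacks the same information.

The boundary you most need lies between diatoms, which reef zooplankton tend to resemble, and prasinophytes, which are the commoner match offshore. If it fails, the larger survey could suggest uniform feeding across four islands simply because the model cannot see the difference.

I recommend the 40 specimens. The partner's records omit isoleucine, without which cultured diatoms and prasinophytes overlap too heavily for useful assignment. One could not guess this from the number of acids, since the four groups remain separable when lysine is the one omitted. As the evidence is limited to one library, please include cross-validated confusion matrices for the cultures under both panels, each centred on its own set of acids, and show that pair explicitly. If the merger is confirmed, use the partner's records only with a pooled diatom and prasinophyte source, or for direct comparisons of individual centred amino acids.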